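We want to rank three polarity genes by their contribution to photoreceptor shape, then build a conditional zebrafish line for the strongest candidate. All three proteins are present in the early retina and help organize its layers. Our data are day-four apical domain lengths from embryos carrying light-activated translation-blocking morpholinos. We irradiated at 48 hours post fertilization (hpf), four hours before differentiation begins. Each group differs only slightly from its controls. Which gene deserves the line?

These lengths cannot rank the genes yet. Shape depends on the protein available during differentiation, whereas light only initiates a block on synthesis. Depletion therefore occurs at irradiation time plus release and binding time plus decay time. Requiring depletion by onset gives:

Irradiation time = onset − (release and binding time + decay time).

That sum can approach a day, so four hours may leave all three proteins working. Repeat at 52 − 22 = 30 hpf. Because 22 hours is a thinly supported estimate, confirm each protein's loss by staining at 52 hpf before ranking.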